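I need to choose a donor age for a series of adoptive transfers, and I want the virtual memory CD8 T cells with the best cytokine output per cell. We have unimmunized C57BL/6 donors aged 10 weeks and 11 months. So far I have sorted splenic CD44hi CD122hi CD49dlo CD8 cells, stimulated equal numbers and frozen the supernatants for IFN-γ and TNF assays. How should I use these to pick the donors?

Sort again before choosing. Your wells probably contained unequal numbers of virtual memory cells, because that gate includes Ly49+ regulatory cells. These peak around 11 months and mostly make little IFN-γ or TNF, so they could make good donors look poor.

Add anti-Ly49 clone 14B11 and collect the negative and positive fractions separately from each mouse. Stimulate equal numbers, rank donors by Ly49− output, and use that same gate for transfers. Labs disagree on how general this pattern is, so assay the Ly49+ fraction alongside to check it yourself.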